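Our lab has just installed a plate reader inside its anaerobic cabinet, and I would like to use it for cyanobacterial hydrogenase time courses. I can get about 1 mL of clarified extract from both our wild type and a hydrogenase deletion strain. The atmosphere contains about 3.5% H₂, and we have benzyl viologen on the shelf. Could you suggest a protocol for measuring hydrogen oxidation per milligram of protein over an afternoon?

What matters most happens before you fill the plate. Put the extract through a desalting column in the cabinet, then supplement it with reduced glutathione. Used directly, it may give out after only half an hour, however carefully you exclude air. Treated extract can peak about twice as high and still be working two hours later.

Begin by conditioning a 5 mL column with 25 mL of oxygen-free 50 mM phosphate at pH 6.8, including 10% glycerol. Add 0.5 mL of extract and bring the protein off in about 2.5 mL. Only then measure its concentration. Prepare a 0.5 mg/mL working solution containing 2.5 mM reduced glutathione, made up that day because oxidized glutathione depresses activity. You can substitute 2.5 mM cysteine or 1.25 mM dithiothreitol.

For each well, use one volume of this solution and ten of H₂-equilibrated buffer at 30°C, ending with 1 mM benzyl viologen. Set the reader to 545 nm for about 200 minutes, and cut back the protein if the signal outruns its linear range. Find the absorbance per mM from dye reduced with titanium(III) citrate at the same well volume.

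On your first plate, run the wild type three ways: as it comes, after the column, and after the column plus thiol. Experience with this treatment is limited, so that comparison is your evidence that it helps. Make sure that neither the deletion extract nor glutathione alone colors the dye. Also mix deletion extract with already reduced viologen to reveal any competing reoxidation.

To get µmol H₂/min/mg, multiply the blank-corrected absorbance change per minute by the well volume in mL. Divide by two, by the absorbance per mM, and by the milligrams of protein present. Because traces can lag, quote the steepest 30-minute rate alongside those for 0–30 and 120–150 minutes. Describe them as net rates under your cabinet's atmosphere, which may not saturate the enzyme.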